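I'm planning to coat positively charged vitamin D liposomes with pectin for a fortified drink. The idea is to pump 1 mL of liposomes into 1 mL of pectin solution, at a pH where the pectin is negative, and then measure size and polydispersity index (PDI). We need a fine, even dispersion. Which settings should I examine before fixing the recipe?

Most people would try a few gentle pump speeds and, if the sizes matched, stop thinking about speed. That can mislead. With cationic liposomes and Eudragit S100, everything from 5 to 50 µL/s looks much the same, yet 250 µL/s gives smaller, more uniform particles. Pectin is a different polymer, so take that as a reason to check.

Measure the size, PDI and zeta potential of one uncoated batch, then divide it into nine portions. Add three to vigorously stirred excess pectin at 10 µL/s, three at 250 µL/s and three by a single quick injection. Keep everything else constant. Compare size and PDI with the starting values, because zeta potential can confirm a coat without revealing a difference between speeds.

Should clumps persist, keep stirring fast and dilute the liposomes. Then try both less and more pectin, since too little polymer causes aggregation but more can sometimes enlarge particles.

Plan on delivering your milliliter in 4 seconds, and drop speed as a factor only if neither fast method helps.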